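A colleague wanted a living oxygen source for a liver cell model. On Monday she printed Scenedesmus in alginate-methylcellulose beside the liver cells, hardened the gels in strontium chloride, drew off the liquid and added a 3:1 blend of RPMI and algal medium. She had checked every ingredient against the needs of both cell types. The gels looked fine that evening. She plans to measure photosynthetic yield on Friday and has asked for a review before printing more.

Going straight from crosslinker to culture medium is routine, but it can kill printed Scenedesmus over several days, however compatible the ingredients seem. Monday's appearance therefore proves little. Next time, she should remove the strontium, immediately cover the gels with the algae's TRIS-phosphate medium (made with nitrate instead of ammonium) for five minutes, and only then add the blend. A quick rinse gives little protection. Since the evidence covers one strain paired with insulin-secreting cells, she should compare algal yield and liver cell viability with and without the soak.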